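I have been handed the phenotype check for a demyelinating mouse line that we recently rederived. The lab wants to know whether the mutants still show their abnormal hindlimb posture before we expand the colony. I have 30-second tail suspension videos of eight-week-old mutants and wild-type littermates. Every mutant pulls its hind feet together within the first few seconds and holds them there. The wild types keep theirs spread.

Most people would simply score clasping from these clips, and I will too. A short test misleads when mildly affected mice stay spread at first and close only minutes later. Had the mutants looked normal, I would want six continuous minutes on film, with hindlimb angles at 1–2 and 4–5 minutes. These mutants close within seconds, so a longer suspension would add stress without helping detection. I'll score the clips blind, tabulate clasping by genotype, and report that the phenotype is present in a 30-second test.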